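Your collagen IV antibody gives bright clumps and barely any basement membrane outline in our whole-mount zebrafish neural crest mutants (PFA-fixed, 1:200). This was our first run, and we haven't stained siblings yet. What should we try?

My best bet is antibody aggregates plus poor access to the basement membrane after PFA. Spin the primary and secondary at top speed for 10 minutes and use only the supernatant.

Fix for just two hours at room temperature, then permeabilize with 10 µg/ml proteinase K (about 5 minutes at 24 hpf, 15 to 20 at 48 hpf) and postfix for 20 minutes. Keep 1:200, incubate for two nights at 4°C, and wash thoroughly.

Include wild-type siblings and a no-primary control. Clumps without primary implicate the secondary or autofluorescence, while clean outlines in siblings alone suggest a real phenotype.

If siblings also fail, replace the digestion with retrieval in 150 mM Tris, pH 9, at 70°C for 15 minutes. Failing that, cryosections will show whether penetration is the obstacle.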